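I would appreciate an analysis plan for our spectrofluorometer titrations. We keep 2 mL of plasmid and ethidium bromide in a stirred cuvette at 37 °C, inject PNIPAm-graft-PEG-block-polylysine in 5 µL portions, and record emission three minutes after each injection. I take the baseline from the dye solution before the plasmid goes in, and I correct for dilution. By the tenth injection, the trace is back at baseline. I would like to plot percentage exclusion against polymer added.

Run a second titration into dye and buffer without plasmid, and use that trace as your background, injection by injection. Keep the polymer stock, volumes, three-minute waits, temperature and instrument settings identical, and run both cuvettes in one session.

Your present baseline was recorded before any polymer entered. This kind of copolymer can itself reduce ethidium emission by roughly 25%, in a cuvette just as in a plate, so the floor may sink as you inject. A trace that returns to its starting baseline can therefore still include considerable signal from accessible DNA. That percentage is only a preliminary guide, and the second cuvette will show what applies at 37 °C in your buffer.

Correct both traces for dilution. At each injection, calculate 100 × (S − P)/(D − B), where S is the plasmid cuvette, P is the plasmid-free cuvette, and D and B are their respective readings before any polymer. This approximates relative dye accessibility. Plot 100 minus that value, check that it plateaus, and confirm binding on a gel.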